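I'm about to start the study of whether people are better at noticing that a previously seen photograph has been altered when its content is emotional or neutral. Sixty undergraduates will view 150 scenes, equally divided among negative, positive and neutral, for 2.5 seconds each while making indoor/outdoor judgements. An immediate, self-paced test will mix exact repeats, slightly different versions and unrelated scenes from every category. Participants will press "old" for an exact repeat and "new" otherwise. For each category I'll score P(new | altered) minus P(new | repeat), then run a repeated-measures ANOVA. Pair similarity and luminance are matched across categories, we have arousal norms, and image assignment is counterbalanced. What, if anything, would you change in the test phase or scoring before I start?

Your question is whether people notice that a remembered photograph has changed, so consider what a "new" response to an altered scene means. The participant may recognise the scene and spot the change, or may not recognise it at all. Both produce the same keypress.

Much else is already sound. Matched similarity and luminance deal with the obvious stimulus differences, counterbalancing covers item assignment, and the norms let you examine arousal. Sixty people is reasonable for a within-person comparison, and an immediate test limits the scope of the claim without biasing it. The ANOVA is fine if the score means what you intend.

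Subtracting P(new | repeat) looks as though it removes forgetting, but it does so only partly. In a simple model, the difference equals the probability of recognising the scene multiplied by the probability of noticing the change once it is recognised. If people recognise 90% of negative scenes and 70% of neutral ones, and notice changes in half of those recognised, the scores are 0.45 and 0.35. You would report better detection when only recognition differed. Emotion could plausibly improve memory for gist while leaving detail unchanged or worse, so this bears directly on your hypothesis. The unrelated scenes help estimate recognition, but cannot reveal why a particular altered scene was rejected.

I would change the test to three responses, "same", "altered" and "new", with brief practice. For each category, take the proportion of altered scenes called "altered" among those called either "same" or "altered", and subtract the corresponding proportion for exact repeats. Run your ANOVA on that score. As one check, compare how often unrelated scenes attract "same" or "altered" responses across categories, since guessing could still distort it. I am confident that the two-button version leaves your question ambiguous, and fairly confident that this change will answer it well, whichever way emotion turns out to act.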